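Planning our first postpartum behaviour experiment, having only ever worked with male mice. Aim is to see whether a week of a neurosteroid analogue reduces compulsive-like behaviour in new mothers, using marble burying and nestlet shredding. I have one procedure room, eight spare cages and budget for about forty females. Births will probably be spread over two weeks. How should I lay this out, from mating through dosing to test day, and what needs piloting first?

I'd run vehicle against one dose in dams, testing each at a fixed time after her own delivery, so the spread of births keeps daily numbers small. Use eight females for piloting and mate 32, expecting about twelve usable dams per group. Virgin comparisons can wait unless you need to claim postpartum specificity.

1. Confirm housing first. Each dam needs her own cage from late pregnancy, in addition to test cages. If eight is all you have, run successive batches of about six.
2. Pilot two females as virgins for vehicle tolerance and sedation, starting from published doses for your compound. Cyclodextrin is a common vehicle. Use the other six as dams to check baseline scores away from their pups, then sedation and nursing under drug. Settle the dose in these dams, since responses in males or virgins may not carry over. Aim for baseline burying well above zero, ideally eight to twelve marbles, and partly shredded nestlets.
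3. Mate at 10 to 12 weeks in staggered batches, check plugs, and remove males before birth. A gain of about 2 g by day 10 suggests pregnancy.
4. Call birth day 0 and leave the nest alone. On day 2, standardise litters to about six and randomise in pairs by birth date, with coded solutions.
5. Dose on days 2 to 8, typically subcutaneously at 5 to 10 ml/kg. Weigh dams and pups daily and check milk spots, since drug may reach the litter.
6. Test shredding on day 7, giving each dam a weighed nestlet for 30 minutes. Dry the intact remainder overnight before reweighing.
7. Test burying on day 8 with 20 marbles on 5 cm of bedding for 30 minutes, counting those two thirds covered. Make this your primary outcome.

Run both tests alone in clean cages, with pups kept warm outside the room and out of earshot. Dams with their pups can bury almost nothing even in a fresh cage, leaving no room for a drug to reduce it. Give each dam a fixed 30 minutes alone before adding marbles, and report the result as burying during pup separation. Test about 30 to 60 minutes after dosing, or before the daily dose if you want lasting effects only. Film everything and measure movement, because sedation lowers both scores and would look just like success.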